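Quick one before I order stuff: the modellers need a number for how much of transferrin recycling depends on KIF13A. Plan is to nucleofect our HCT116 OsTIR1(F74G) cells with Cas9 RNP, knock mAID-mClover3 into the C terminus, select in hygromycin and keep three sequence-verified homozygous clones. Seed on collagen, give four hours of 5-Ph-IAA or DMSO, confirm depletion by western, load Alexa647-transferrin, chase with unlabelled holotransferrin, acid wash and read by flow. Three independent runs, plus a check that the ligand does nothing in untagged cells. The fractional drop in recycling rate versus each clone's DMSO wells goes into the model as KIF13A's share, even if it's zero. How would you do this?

Since even a zero goes into the model, what matters is whether you could get one while KIF13A is contributing. Four hours of depletion leaves little time for adaptation, the F74G system has low basal degradation, and your untagged cells cover ligand effects. The acid wash and unlabelled chase deal with surface signal and rebinding. KIF13B could provide some backup, but that is part of the cell's real dependence on KIF13A, provided the modellers treat the number as the effect of acute loss.

The weaker assumption is that the tagged protein works normally until you add ligand. Degron tagging needs a terminus that tolerates a bulky addition. Kinesins use their non-motor regions for cargo binding and regulation, and you are adding roughly 35 kDa to the tail of every copy. The fusion may be fine, but if it is impaired, your DMSO wells are already partly deficient and have had weeks to compensate. Removing that protein would then change little, despite a convincing western. Unlike an essential protein, KIF13A gives you no assurance of function simply because homozygous clones survive. Sequencing cannot reveal this, and all three clones would share the defect.

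The untagged ligand check does not answer it as currently framed, because it compares treatments within the parental line rather than baselines between lines.

I would order the reagents and add one precaution: validate the tagged clones against the parental cells without ligand, comparing KIF13A abundance, absolute recycling rate and the endosomal tubules that KIF13A helps generate. The tubules matter because compensation could restore bulk recycling despite a defective motor. If these match, use the fractional drop, including zero. If they do not, withhold the number until you have a functional fusion. I think tag damage is less likely than not, but plausible enough to risk a serious underestimate.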